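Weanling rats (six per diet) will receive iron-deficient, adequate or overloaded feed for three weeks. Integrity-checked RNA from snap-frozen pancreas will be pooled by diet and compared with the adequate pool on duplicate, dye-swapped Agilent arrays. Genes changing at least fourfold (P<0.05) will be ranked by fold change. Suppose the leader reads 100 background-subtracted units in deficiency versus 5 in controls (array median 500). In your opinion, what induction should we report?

Report the gene as apparently induced by iron deficiency, with the size of the induction undetermined. The arithmetic gives 20-fold, but that figure is not a reliable measurement.

The control value of 5 units is 1% of the array median and is the small remainder after subtracting background. Its uncertainty is probably about as large as the value itself. If the true signal were 1 or 15, the same 100 units would mean 100-fold or about sevenfold. Ranking by fold change favours exactly those genes whose denominators happen to fall near zero, so first place is doubtful too.

The dye swap corrects dye bias but cannot make a near-background signal quantitative. Nor does the P value secure the ratio, because duplicate arrays of the same pools reflect only technical repeatability.

Give both intensities, check the above-background flags, and describe the transcript as weakly expressed in deficiency and at or near the detection limit in controls. Then measure it by RT-qPCR in the individual rats, six per diet, and report that fold change with its confidence interval.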